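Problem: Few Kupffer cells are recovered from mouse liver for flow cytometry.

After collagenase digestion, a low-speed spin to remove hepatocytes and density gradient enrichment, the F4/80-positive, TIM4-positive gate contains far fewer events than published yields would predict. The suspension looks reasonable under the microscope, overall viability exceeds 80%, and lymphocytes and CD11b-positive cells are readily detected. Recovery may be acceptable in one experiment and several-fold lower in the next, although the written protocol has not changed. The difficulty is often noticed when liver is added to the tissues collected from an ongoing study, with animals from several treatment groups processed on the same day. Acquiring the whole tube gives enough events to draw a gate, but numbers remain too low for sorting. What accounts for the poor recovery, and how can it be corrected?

Most likely, the Kupffer cells are being left in undigested tissue or discarded during cleanup. Lymphocytes and monocytes are released much more easily, so their presence and good overall viability can be misleading.

First, however, sort the yields by treatment. Clodronate liposomes, even given intraperitoneally, deplete Kupffer cells, and liver injury can do likewise. Their monocyte-derived replacements remain largely TIM4-negative for weeks. Process an untreated liver alongside, and stain sections for F4/80, CLEC4F and TIM4. Scarce TIM4-positive cells in sections indicate real loss, whereas plentiful cells implicate the preparation.

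For incomplete digestion, perfuse through the portal vein or vena cava with warm EGTA buffer, then collagenase IV at about 0.5 mg/ml in calcium-containing buffer. Alternatively, shake minced liver in 1 mg/ml with DNase I for 25 to 30 minutes at 37°C. Keep to one enzyme lot and stagger animals, since delays on busy collection days reduce recovery.

To locate cleanup losses, stain every discarded fraction once. Limit the hepatocyte spin to 50 g for two minutes, wash that pellet, and pool the supernatants. Omit the gradient if possible, pelleting at 400 g and lysing red cells instead. Cold EDTA buffer and polypropylene tubes limit adhesion.

Finally, use generous scatter gates, include autofluorescent, CD11b-intermediate cells, and sort through a 100 µm nozzle. If numbers remain low, pool livers within groups.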